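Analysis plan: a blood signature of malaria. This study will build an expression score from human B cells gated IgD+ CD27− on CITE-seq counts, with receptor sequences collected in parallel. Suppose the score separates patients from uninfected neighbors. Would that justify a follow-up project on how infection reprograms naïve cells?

Separation alone will not establish reprogramming. This computational gate can include many memory-classified cells, in proportions that can depend on disease. Because laboratories' findings differ, with fluorescence sorts appearing much cleaner, we will check our own fractions.

The gating markers cannot confirm identity, so we will assess heavy-chain mutations and isotype in a few donors per group against memory controls. If contamination differs, we will quantify it for everyone and rescore individually classified naïve cells. Follow-up will proceed only if both groups' fractions are clean or the separation persists.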